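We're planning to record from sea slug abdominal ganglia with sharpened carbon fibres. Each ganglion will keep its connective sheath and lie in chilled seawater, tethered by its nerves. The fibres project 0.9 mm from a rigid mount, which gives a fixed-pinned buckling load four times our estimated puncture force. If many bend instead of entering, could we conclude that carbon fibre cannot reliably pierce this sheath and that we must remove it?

Consider first what keeps the far end of your fibre in line: only its contact with a soft ball on tethers. A thin rod resists a lengthwise push well while both ends stay on the axis. Let one end swing aside, and about an eighth of that push will bend it.

If your ganglion swivels, or the point glides across it, your fourfold reserve could shrink to half the force you need. You would then blame the material, and take on a dissection that risks the neurons, when the same fibre cut shorter might work.

Sharp silicon shanks buckle on mammalian ganglia despite similar reserves, probably for this reason. I can only suspect it in your preparation, but I wouldn't count on a pinned tip. Measure the puncture force F with a very short fibre, require π²EI/(KL)² to exceed it with K = 2, and put your safety factor on top. Here EI is the bending stiffness and L the exposed length. Trimming to about 0.3 mm would recover the capacity you intended, provided that it reaches your cells. Then film both lengths on fresh ganglia. If tip movement is responsible, the long fibres should stray sideways as they bow, and the short ones should enter more consistently.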